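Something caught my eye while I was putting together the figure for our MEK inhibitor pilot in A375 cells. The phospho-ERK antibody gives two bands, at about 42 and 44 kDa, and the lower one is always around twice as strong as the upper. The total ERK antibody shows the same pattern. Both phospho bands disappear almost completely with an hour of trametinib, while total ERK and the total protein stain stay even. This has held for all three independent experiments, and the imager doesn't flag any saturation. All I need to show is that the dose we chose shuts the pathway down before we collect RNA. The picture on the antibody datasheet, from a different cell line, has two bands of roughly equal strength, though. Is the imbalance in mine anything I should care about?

No, that imbalance is normal. The lower band is ERK2 (42 kDa) and the upper is ERK1 (44 kDa), and many cell lines express more ERK2. Your total ERK blot shows the same ratio, so the phospho signal is simply following it. The datasheet's cell line probably has a different balance.

Near-complete loss of both phospho bands in three experiments, with even loading and no saturation, shows that your dose works. Label them pERK1/2 and, if you quantify, divide the summed phospho bands by the summed total ERK bands.

If you're collecting RNA much later than one hour, lyse a parallel well at harvest to show that suppression has held. Otherwise, the figure is ready to go.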